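Can a step intended to capture a cell's state end up erasing it? Researchers often stall ribosomes with drugs before detecting which proteins lie beside them. A brief, mild dose can retain an association that a long, heavy one depletes, probably through a stress response that blocks new rounds of translation. Until they are fixed, cells remain able to react to the protocol.

Exercise.

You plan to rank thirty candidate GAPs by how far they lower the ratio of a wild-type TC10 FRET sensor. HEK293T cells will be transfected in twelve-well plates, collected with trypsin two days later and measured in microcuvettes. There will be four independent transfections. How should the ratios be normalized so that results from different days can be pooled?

Solution. Collection with trypsin corresponds to the heavy drug dose, and active TC10 to the association that slips away. This particular sensor is almost fully active while the cells adhere, but trypsinization is enough to bring it to baseline. Your ranking would mostly order noise, and genuine GAPs would score as failures. No normalization recovers the missing range.

First change the preparation: read GAP samples as attached monolayers, leaving detached cells for GEF screens, where the signal has to rise. On each day, include identically prepared active and inactive mutant sensors. Subtract a sensor-free blank, take the acceptor-to-donor ratio R, and express each condition as (R − R_inactive)/(R_active − R_inactive). Pool the days on which sensor alone is near one and a known GAP, such as p190RhoGAP, clearly reduces it.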